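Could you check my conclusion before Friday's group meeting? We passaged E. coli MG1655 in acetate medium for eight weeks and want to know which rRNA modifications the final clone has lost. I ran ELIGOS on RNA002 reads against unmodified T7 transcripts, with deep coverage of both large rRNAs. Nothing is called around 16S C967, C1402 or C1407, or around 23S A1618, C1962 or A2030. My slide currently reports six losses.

Counting every absence is the usual first move, but it overstates your losses. Five of those sites are normally missed in wild type, so label them undetermined. Only m6A2030 is normally called, even though m6A1618 shares its chemistry. Report one candidate, reduced RlmJ methylation at A2030.

Findings differ among labs, so run your ancestor identically to verify which sites you can detect. Then see whether the clone's A2030 error rate has fallen from the ancestral level towards the transcript's. If so, sequence rlmJ with its promoter and confirm by SELECT.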